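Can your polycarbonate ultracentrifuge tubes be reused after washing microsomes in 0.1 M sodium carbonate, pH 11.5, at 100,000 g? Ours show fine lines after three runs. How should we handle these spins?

No, discard those tubes. The lines are almost certainly crazing, because polycarbonate is attacked by alkali and cracks under stress, and they could fail on the next run.

1. Switch to polypropylene (polyallomer) ultracentrifuge tubes, which tolerate carbonate well. Confirm that the exact tube, cap and adapter are rated for your rotor and speed.
2. Follow the specified fill volume. Thin-wall tubes generally need to be nearly full, while thick-wall tubes can often run partly filled and suit small samples.
3. Do the 30-minute carbonate incubation on ice in an ordinary polypropylene tube, then transfer, balance and spin at 100,000 g for 30 to 60 minutes at 4 °C. Mark the outer wall first, since the pellet can be glassy and hard to see.
4. Rinse reusable tubes promptly, wash with neutral detergent, rinse with deionized water and air dry. Inspect before each run, and treat thin-wall tubes as single use.
5. Check the rotor for leakage, because carbonate corrodes aluminum. Wash and dry the cavities, and have any pitting assessed by the manufacturer before running it again.

Retire any other polycarbonate tubes used for these washes, even if they look clear. Keep unexposed ones for neutral buffers, and avoid alkaline detergents and alcohol rinses, which can also cause crazing.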